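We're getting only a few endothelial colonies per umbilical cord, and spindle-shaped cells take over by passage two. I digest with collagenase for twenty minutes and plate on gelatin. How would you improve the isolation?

I suspect you're releasing too few endothelial cells, and overdigestion or rough handling is adding smooth muscle cells and fibroblasts that outgrow them.

1. Use fresh cords, ideally under 12 hours old and at least 20 cm long. Cut away clamp marks and punctures, which expose the wall.
2. Cannulate the vein, the single wide vessel, and flush with warm saline until clear.
3. Fill until distended with prewarmed 0.1% collagenase in HBSS containing calcium, clamp, and incubate in 37°C saline for 10 to 12 minutes.
4. Massage only lightly, flush with 30 ml of medium containing serum, and spin at 200 g for five minutes.
5. Plate each cord into one gelatin-coated T25 in EGM-2, or M199 with 20% serum, endothelial growth supplement and heparin. Change the medium next morning.
6. Passage with brief trypsinisation, leaving the stubborn cells behind.

Check the eluate for small sheets of cells. Few sheets suggests weak enzyme or poor cords, so compare 8, 12 and 16 minutes on segments of one cord, then try a fresh lot. Plenty of sheets but few colonies points to viability or medium.

If spindle cells persist, purify with CD31 beads at first passage. Stain for VE-cadherin before discarding a culture, since endothelial cells can elongate too.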